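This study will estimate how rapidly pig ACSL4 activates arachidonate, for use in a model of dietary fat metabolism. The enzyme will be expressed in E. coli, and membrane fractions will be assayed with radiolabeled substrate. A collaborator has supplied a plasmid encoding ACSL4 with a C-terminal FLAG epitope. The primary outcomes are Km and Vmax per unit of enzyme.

We will move the tag to the N-terminus and restore the native C-terminus. Detectable activity would not validate the supplied construct, because C-terminal tagging can leave human ACSL6 functional yet roughly tenfold slower than N-terminal tagging.

Because reports disagree and ACSL4 may behave differently, both versions will be checked against separately expressed untagged enzyme. Before fitting, rates will be corrected for empty-vector background and divided by enzyme abundance from one anti-ACSL4 blot. Untagged parameters will take precedence, and literature values from C-terminal fusions will not be assumed native.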